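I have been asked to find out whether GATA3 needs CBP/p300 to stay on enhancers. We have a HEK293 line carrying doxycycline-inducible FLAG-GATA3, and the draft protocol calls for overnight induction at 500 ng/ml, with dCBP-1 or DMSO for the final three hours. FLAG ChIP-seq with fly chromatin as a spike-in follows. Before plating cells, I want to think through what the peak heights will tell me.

Below saturation, a peak reflects roughly protein abundance times binding per molecule. Even brief CBP/p300 degradation can raise transgene expression, so extra GATA3 could conceal weaker binding, and fly chromatin would not correct that. Evidence for the rise comes from one cell line, so I will check mine by quantitative nuclear FLAG immunoblot on the exact ChIP schedule. If levels differ, I will titrate doxycycline in the degrader arm until they match DMSO. Then I will run ChIP at those doses, confirming equal GATA3 and CBP/p300 loss in that batch.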